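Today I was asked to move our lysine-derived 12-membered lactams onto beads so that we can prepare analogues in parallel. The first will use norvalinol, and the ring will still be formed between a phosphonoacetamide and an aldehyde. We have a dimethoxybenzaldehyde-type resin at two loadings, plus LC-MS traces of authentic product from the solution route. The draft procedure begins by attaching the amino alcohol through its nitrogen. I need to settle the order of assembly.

This linker is effectively a bulky dimethoxybenzyl group, so its position matters. Anchoring norvalinol would put it beside the future aldehyde, where such a group can block closure, probably sterically. I will instead attach the lysine ε-nitrogen by reductive amination and then phosphonoacetylate it, leaving the central amide as NH. The warning rests on limited solution chemistry, so I will cleave a sample and check its mass. Dimer will compete substantially even with the right anchor. Lower loading may help, and ε-dimethoxybenzyl protection in solution is my fallback.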